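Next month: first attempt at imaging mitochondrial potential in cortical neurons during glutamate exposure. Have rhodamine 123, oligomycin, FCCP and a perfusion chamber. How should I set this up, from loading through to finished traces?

Use quench mode, where depolarization brightens the cells, in neurons cultured for 12 to 14 days.

- Load 10 µg/mL rhodamine 123 for 15 minutes at 37°C in HEPES saline containing glucose and calcium, then wash for 10 minutes.
- Perfuse warm saline at 2 mL/min and image every 5 seconds with dim FITC illumination.
- Record 5 minutes of baseline, 5 minutes of 100 µM glutamate with 10 µM glycine without magnesium, and 10 minutes of washout.
- Finish with 1 µM FCCP. If untreated cells don't brighten, load more dye.
- In separate runs, add 2 µg/mL oligomycin beforehand to reveal potential maintained by ATP hydrolysis. Clean the lines with ethanol, then saline.

Subtract background and plot each soma from baseline (0%) to FCCP (100%), counting independent cultures as replicates. Apparent recovery without an FCCP jump suggests dye loss, so show those cells as F/F0.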